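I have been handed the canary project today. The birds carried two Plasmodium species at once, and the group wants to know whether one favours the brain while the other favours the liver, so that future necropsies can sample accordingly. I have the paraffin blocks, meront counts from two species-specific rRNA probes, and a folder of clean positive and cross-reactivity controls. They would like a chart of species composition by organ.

A probe count records only the meronts that the probe managed to label, and clean controls do not guarantee complete labelling in mixed infections. If I scale the two counts to 100%, patchy detection could look like organ preference.

I therefore need an independent total from every block. I will order four consecutive sections, stained for species one, the genus, species two, and routine histology. Counting matched areas without blood stages gives me species densities A and B and genus density G. Extra genus sections will tell me how much neighbouring slices ordinarily differ.

If A + B agrees with G, I can plot A/(A + B). If it is clearly higher, I must troubleshoot the staining. If it is lower, my bars get three segments: A/G, B/G and an unassigned remainder, which I must not share out. Species one then lies between A/G and 1 − B/G, provided only these two are present and the genus probe sees them equally.

Could the unassigned meronts erase the difference between brain and liver? If so, I will advise continuing to sample both organs for both species.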